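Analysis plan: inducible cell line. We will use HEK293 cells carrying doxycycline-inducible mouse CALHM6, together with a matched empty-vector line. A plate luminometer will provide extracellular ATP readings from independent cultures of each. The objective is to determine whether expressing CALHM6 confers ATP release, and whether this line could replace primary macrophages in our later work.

We will begin by piloting ATP accumulation during stimulation, and will not treat a negative calcium-removal result as evidence against a role. Brief chelation triggers release with CALHM1, but yields no detectable mouse CALHM6-dependent release in HEK-derived cells or macrophages. Why is unknown. The longer assay works in mouse bone marrow-derived macrophages, and whether it transfers to transfected lines is open.

1. Both lines will receive the same doxycycline treatment. Resting wild-type and CALHM6-knockout macrophages, at 150,000 per well in 48-well plates, will provide the reference. All cells will be in ordinary calcium-containing medium.
2. Test wells will receive 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 simultaneously. Baseline wells of every cell type will receive only ARL 67156, the ATP breakdown inhibitor.
3. After three hours without a medium change, supernatants will be assayed by luciferase against medium-matched nanomolar standards.
4. The endpoint will be the test-minus-baseline increase in CALHM6-expressing cells, less that in their matched negative cells. Wild-type macrophages should go from around 10 nM to a little over double, with most of the increase depending on CALHM6. We assume no effect size for HEK293 cells.
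5. LDH will be compared, because unequal lysis could create a false signal. Similar values will be taken to exclude only gross differences.
6. Any chelation arm will run in parallel, and will be relied on only if it too distinguishes cells with and without CALHM6.
7. If neither assay distinguishes the lines, we will check CALHM6 expression and recovery of spiked ATP before interpreting the result.

A positive endpoint will be described as dependence on CALHM6, since it cannot show that ATP crosses the pore. We will adopt the line if it reproducibly separates from its control, and otherwise continue with macrophages.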